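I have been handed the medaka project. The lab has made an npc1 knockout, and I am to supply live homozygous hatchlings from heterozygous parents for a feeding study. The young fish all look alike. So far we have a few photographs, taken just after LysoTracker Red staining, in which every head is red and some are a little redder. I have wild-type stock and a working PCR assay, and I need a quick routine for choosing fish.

My first impulse is to take the reddest quarter, but those photographs mostly show uptake, and normal fish take up dye too. In 3-day zebrafish, npc1 nulls are barely ahead when freshly stained. They stand out after about two hours in dye-free water, when their olfactory placodes are still bright and their siblings' have faded. Retention is therefore what I should test. Otherwise, with three siblings per mutant, I could fill the feeding study with healthy fish.

The zebrafish evidence is narrow, and I cannot assume it carries over to medaka hatchlings. My first run must be a pilot, with the zebrafish amounts as starting values.

1. I will rinse the hatchlings twice in rearing water, handling known wild types in parallel.
2. I will stain them in darkness for an hour with 1 µM LysoTracker Red DND-99, then rinse three times.
3. I will move them to dye-free water and leave them in the dark. Zebrafish are held at 28.5°C, so I will record any departure from that. This wait is the part I must protect, since quick rinses will not do its job.
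4. At one, two and three hours, I will briefly anesthetize them and score the olfactory organs, tracking each fish individually. I need to confirm that 0.16 mg/ml tricaine suits medaka.
5. If the wild types are still bright, I will change the water and extend the wait.
6. I will genotype everyone, including the dim fish. For each time, purity is mutants picked over fish picked, and recovery is mutants picked over all mutants.

Two hours is my best guess, and I hope to see about a quarter stay bright. If PCR agrees, I will adopt the best interval, stagger batches to match it, and rinse and rear the fish that hold their dye. Feeding controls will get the same staining, in case it affects development. If no interval separates the genotypes, I will use fin clips.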